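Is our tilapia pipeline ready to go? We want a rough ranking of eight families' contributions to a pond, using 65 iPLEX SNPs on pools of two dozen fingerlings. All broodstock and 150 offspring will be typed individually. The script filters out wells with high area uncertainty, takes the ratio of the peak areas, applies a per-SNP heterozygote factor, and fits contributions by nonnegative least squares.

Best answer: People will ask whether you have enough SNPs, but 65 is reasonable when you only want a rough picture of eight families. What catches my eye is that you anchor the centre of the scale and take both ends on trust. That works only if a missing component reads as nothing. Give it a little signal and the scale shrinks inward, even while its centre looks perfect.

With iPLEX, an allele can often be assigned area in a fish that lacks it, probably because of noise in the baseline. Your filter discards bad wells but leaves that area in the ones that pass. Extreme pool frequencies will tend to look milder, and the fit may hand a share to families that have died out.

I'd make two changes before running it. First, use the uncertainty in the arithmetic: subtract it from its own peak's area for every sample, and only then take the proportion. Call the assay missing if the corrected areas sum to less than about 3, and otherwise floor them at zero. Plot intensity against proportion before and after. You're looking for compact homozygote clusters, with heterozygotes about where they were. Support for this is narrow, and an already clean panel may change little.

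Second, replace the heterozygote factor, which can't rescue homozygotes that average far from 0 or 1. Get each SNP's three genotype means from your individual fish, map them to 0, 0.5 and 1, and interpolate the pools linearly, capping at both ends.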